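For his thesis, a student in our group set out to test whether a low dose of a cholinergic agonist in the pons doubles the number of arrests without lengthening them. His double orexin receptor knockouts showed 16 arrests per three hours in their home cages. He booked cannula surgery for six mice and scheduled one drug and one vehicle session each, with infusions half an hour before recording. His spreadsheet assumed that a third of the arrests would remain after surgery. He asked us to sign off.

Discounting the unoperated rate by two thirds is a common precaution, but here it may overstate control counts about sevenfold. After pontine cannulation and a fresh vehicle infusion, he should expect only about one arrest in twenty to remain, or 0.8 per session.

The approximate crossover requirement is n = 7.85 × [1/m + 1/(Rm)] / (ln R)², for 80% power and a two-sided 5% test. With a summed vehicle count per mouse of m = 0.8 and a rate ratio of R = 2, he needs at least 31 mice. Retaining 2% or 10% of baseline changes that to 77 or 16. Six mice could reliably reveal only a much larger increase.

His duration question suffers too. The relative standard error of a mean from N arrests is near 1/√N, so five vehicle arrests give about 45%, far too loose to establish unchanged duration.

Support for these planning rates is slim. We recommend recording a few mice preoperatively, after recovery alone and after vehicle, then resizing by negative binomial simulation from those counts.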